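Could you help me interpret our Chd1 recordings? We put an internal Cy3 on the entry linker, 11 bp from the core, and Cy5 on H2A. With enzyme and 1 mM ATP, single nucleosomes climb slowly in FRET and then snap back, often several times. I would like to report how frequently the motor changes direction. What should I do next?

First test whether your dye hinders sliding. It must enter the core, so those snaps could be failed attempts. Remodel your exact construct beside matched unlabelled nucleosomes, run a native gel, and compare product positions and fraction shifted (product over total nucleosome intensity). If yours slides worse, do not count resets as reversals.

Also record Chd1 without ATP. Binding alone can give about half the rise and equally frequent resets, so credit ATP only with the excess.

Evidence for obstruction is thin and labs disagree, so check your own system. Normal sliding plus ATP-dependent resets would leave reversal plausible.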